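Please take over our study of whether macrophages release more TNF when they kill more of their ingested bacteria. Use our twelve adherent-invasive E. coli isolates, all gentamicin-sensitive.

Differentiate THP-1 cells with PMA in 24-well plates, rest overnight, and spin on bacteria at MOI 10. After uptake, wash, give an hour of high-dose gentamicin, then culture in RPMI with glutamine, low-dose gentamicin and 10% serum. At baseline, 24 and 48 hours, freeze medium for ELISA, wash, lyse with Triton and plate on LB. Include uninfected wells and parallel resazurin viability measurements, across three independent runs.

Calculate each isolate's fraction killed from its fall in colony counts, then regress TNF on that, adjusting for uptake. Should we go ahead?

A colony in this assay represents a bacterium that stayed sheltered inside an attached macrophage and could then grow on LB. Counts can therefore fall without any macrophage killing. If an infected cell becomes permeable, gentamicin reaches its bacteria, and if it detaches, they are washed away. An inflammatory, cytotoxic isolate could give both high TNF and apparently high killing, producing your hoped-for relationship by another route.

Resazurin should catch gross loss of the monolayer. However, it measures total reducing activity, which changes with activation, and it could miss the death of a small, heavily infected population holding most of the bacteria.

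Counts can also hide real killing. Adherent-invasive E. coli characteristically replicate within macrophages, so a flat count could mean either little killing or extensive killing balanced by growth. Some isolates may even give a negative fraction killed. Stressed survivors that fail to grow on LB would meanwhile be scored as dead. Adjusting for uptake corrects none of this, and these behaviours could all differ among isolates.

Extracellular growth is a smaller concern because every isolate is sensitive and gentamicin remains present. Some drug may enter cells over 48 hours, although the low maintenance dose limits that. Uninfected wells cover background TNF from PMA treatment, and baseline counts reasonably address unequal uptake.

Yet keeping gentamicin present has a cost. What would you see if a bacterium left its macrophage alive? It would die in the medium and be credited to the macrophage. Whether it came from an intact cell or from one of a few dying ones, resazurin could look normal, and counting damaged cells would not tell you how many bacteria had left. Nothing here establishes that twelve isolates leave at the same rate, and even a few percent an hour compounds into a large loss over 48 hours. An isolate that escapes well could therefore rank among the best killed. To count those bacteria, you have to let them survive briefly outside.

I would go ahead only after adding a release measurement. In parallel wells, at an early time and before the 24- and 48-hour harvests, wash twice and give antibiotic-free medium for about two hours, then plate the whole supernatant and the lysate separately. Check each isolate for growth by timed counts of macrophage-free supernatant, shortening the window if it multiplies. Regress TNF on net intracellular retention, which also reflects replication and culturability, with the released fraction alongside. A falling count is reasonable evidence of clearance only where release is low.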